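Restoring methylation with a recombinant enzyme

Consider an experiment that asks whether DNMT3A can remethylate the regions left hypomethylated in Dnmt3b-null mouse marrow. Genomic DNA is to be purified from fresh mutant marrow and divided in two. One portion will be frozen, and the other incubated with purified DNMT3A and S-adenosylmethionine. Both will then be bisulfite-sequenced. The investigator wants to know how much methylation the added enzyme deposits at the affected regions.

The starting material is the correct baseline here. It becomes misleading when living Dnmt3b-null marrow cells spend two weeks in cytokine culture, because they gain methylation at these regions even with empty vector and therefore need a time-matched control. This reaction uses purified DNA, which contains neither endogenous enzyme to add methyl groups nor cells to be selectively enriched.

For each region, divide methylated CpG calls by total CpG calls in each portion. Subtract the frozen portion's value from the incubated portion's value, and credit the difference to the added DNMT3A.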